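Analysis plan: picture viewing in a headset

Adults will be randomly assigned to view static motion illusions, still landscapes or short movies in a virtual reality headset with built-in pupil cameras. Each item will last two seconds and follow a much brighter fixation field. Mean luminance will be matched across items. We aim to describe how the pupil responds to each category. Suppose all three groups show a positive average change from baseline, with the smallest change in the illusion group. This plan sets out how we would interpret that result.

A smaller positive mean will not by itself be read as weaker dilation. With brief, dark stimuli after a brighter field, responses diverge about a third to half a second in. Dilation continues for movies and photographs, while illusions bring a constriction and then renewed widening. A mean over the presentation can distinguish the groups while hiding that reversal. Excluding the first second as light reflex would remove most of it.

Windows. Pilot recordings in the headset will set the windows, which will be frozen before enrolment. Our starting choices are 400 to 650 ms for the early phase and one to two seconds for the late phase.

Preparation. After removing blinks, we will subtract from each trial its mean diameter during the closing 500 ms of fixation. Complete traces will be plotted from onset for each group.

Scores. Each trial will yield a least-squares slope in the early window, a late mean and a whole-presentation mean. We will average each score within participants, compare groups, and report all three with confidence intervals.

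Controls. The dip has no established cause. Evidence for a role of perceived motion is thin, and matching luminance leaves contrast and fine detail uncontrolled. The illusion group will therefore also see interleaved patterns with their elements rearranged to cancel the illusion, matched for luminance, contrast and spatial frequency. They will rate motion afterwards. An equal dip to controls will be attributed to image properties. A dip that controls do not reproduce, and that tracks ratings within observers, will support a perceptual contribution. Early separation will not be taken to show that the light reflex has ended.

Interpretation. If the first second shows no distinct effect and the scores agree, we will describe the result as reduced dilation. If the illusion group has a negative early slope and then rises, we will report constriction followed by recovery.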